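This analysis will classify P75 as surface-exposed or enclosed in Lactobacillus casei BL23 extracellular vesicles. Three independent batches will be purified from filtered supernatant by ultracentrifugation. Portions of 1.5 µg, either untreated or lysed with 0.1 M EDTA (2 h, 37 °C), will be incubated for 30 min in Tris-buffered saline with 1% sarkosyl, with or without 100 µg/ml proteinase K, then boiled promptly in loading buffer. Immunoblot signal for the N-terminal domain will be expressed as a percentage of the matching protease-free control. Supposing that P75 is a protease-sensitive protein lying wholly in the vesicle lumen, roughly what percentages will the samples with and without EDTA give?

For a luminal protein to survive, the membrane has to stay sealed throughout the digestion, so I first look at what else is in the tube. Both samples contain 1% sarkosyl, which is about 34 mM, against a critical micelle concentration of roughly 15 mM or less in saline. Assuming a 20 to 50 µl reaction, that is 200 to 500 µg of detergent against perhaps a few micrograms of lipid. A few times the lipid mass would be enough once micelles are present, and I have around a hundredfold excess.

Could these vesicles resist it? Sarkosyl famously spares Gram-negative outer membranes, but it dissolves cytoplasmic membranes, and those are the source of Lactobacillus vesicles. I expect them to open within seconds to minutes, with or without EDTA, leaving most of the 30 minutes for digestion.

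Next I check whether the protease could fall short. The same volume holds 2 to 5 µg of proteinase K, more than the entire 1.5 µg sample, and the enzyme works well in sarkosyl. EDTA removes stabilising calcium, but leaves ample activity for a short digestion of a sensitive protein.

I therefore expect both samples to give close to 0% of their protease-free controls, probably no more than a few percent. The hoped-for pattern of about 100% without EDTA and 0% with it will not appear, and luminal P75 would be misclassified as surface-exposed.

I would omit sarkosyl from the intact-vesicle digestion and use detergent only in the lysis control, since EDTA alone may not reliably open these vesicles. I would also stop the protease with PMSF before adding loading buffer, so that it cannot attack newly released protein during heating. Enclosed P75 should then give nearly 100% without detergent and nearly 0% with it.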